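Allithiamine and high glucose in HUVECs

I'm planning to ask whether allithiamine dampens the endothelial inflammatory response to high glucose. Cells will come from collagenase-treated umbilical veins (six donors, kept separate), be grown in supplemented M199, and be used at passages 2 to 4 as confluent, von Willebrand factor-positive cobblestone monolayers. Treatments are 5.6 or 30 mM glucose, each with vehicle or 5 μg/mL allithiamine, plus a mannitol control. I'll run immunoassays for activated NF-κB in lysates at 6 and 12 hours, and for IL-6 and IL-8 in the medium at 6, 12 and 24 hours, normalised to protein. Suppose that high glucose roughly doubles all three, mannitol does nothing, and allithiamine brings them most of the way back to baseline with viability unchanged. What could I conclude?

NF-κB and cytokine immunoassays were largely established on cultured mammalian cells, their extracts and body fluids. They rely on extractable NF-κB, secretion into the medium and protein content that tracks cell number. Confluent, early-passage HUVECs have these properties, and unchanged viability with protein normalisation makes cell loss a poor explanation. The mannitol result excludes osmolarity.

The assays also assume that the test compound leaves detection alone. Allithiamine is a thiol-reactive disulfide, and NF-κB binding to DNA depends on a reduced cysteine. However, 5 μg/mL is only about 14 μM, and washing before lysis removes most free compound. Interference would also have to lower two separate cytokine assays by a similar amount, which is unlikely, especially if the normal-glucose allithiamine group stays near baseline.

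A further question is whether the treatment merely corrects a deficiency, since M199 contains little thiamine compared with richer media. Its roughly 30 nM is nevertheless of the same order as plasma, and serum adds more, so frank deficiency is unlikely. Extra thiamine may well be how the compound works, but that would explain the effect without undermining it.

The supported conclusion is that allithiamine at 5 μg/mL substantially attenuates high-glucose-induced NF-κB activation over 6 to 12 hours, and IL-6 and IL-8 release over 24 hours, in HUVECs without detectable toxicity. The pattern is consistent with reduced NF-κB signalling driving the cytokine fall. It leaves open whether transketolase activation or the allyl sulfur group is responsible, and whether adult diabetic vessels would respond similarly.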